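Can a measurement stay the same while the process behind it changes?

Fly cells given fluorescent fluid both swallow and expel it. When a drug hinders both actions, their brightness can eventually match that of untreated cells, and a serious uptake defect goes unnoticed unless labelling is kept very brief.

In yeast that has stopped making protein, clumps shed molecules into solution while collecting others. A mutation that increases shedding may merely hold the dissolved amount steady, and so appear inactive. Each assay records only the remainder after two flows compete.

**Problem**

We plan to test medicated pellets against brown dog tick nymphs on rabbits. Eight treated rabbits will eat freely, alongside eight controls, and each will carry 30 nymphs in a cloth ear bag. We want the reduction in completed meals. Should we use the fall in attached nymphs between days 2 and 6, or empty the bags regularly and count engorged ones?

**Match the parts**

The first method estimates outflow from a changing stock, so any replenishment hides some of it.

| Part | Fly cells | Yeast | Rabbit ear |
|---|---|---|---|
| Stock | Internal dye | Dissolved protein | Nymphs seen attached |
| Gain | Uptake | Shedding | Late attachment or detection |
| Loss | Expulsion | Capture | Detachment |

If dead nymphs stay fixed and a few others emerge from ear folds, successful feeders could leave unnoticed. Subtraction inflates efficacy for larvae on mice, though the error may be smaller for these more visible ticks.

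**Answer**

Empty the bags, which capture the outflow directly. Do so twice daily from infestation until feeding ends, keeping each rabbit's ticks separate. Finding more engorged nymphs than the attachment counts imply would confirm missed meals. Calculate 100 × (C − T)/C, where C and T are mean engorged recoveries per control and treated rabbit, then repeat using molted adults. State how many rabbits produced survivors and check each one's plasma drug, since a single underdosed host could yield them all.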